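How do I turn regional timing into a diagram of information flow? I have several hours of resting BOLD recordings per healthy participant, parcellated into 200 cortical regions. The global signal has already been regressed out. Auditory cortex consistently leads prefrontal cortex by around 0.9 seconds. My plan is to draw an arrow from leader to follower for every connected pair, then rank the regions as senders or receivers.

Best answer: Correct for hemodynamic timing first, or your senders may just be the regions whose vessels respond fastest. Local responses differ by seconds, so simultaneous activity can yield your 0.9 seconds. Global regression cannot be trusted to fix this, even with voxelwise shifts, because each network's signal carries similar delays.

1. Return to the unregressed data, filter to 0.01–0.1 Hz, and upsample to 0.2 seconds.
2. Find each voxel's τ, within ±6 seconds, that maximizes corr[voxel(t+τ), gray matter mean(t)].
3. Keep peaks above about 0.3, checking this cutoff against an autocorrelation-adjusted null.
4. Replace voxel(t) with voxel(t+τ), then rebuild your parcels and arrows.

If prefrontal τ exceeds auditory τ by 0.8 seconds, only about 0.1 seconds of your lead remains. This correction is approximate, and it may remove some real neural timing because the global signal can have neural sources. Support for this account is limited and labs differ, so check whether lags within independently extracted networks correlate with your τ map, and treat the surviving arrows cautiously.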